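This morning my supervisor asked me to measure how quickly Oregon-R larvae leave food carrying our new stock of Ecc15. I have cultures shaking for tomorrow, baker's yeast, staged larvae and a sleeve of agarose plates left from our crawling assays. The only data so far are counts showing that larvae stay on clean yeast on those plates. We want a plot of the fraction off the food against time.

Departure counts depend on what lies under the food: larvae quickly abandon yeast containing overnight Ecc15 on nutrient agar, but remain in it on agarose. Apparently the bacteria have to become metabolically active again, and yeast alone cannot get them there. Using my spare plates could therefore give me a flat line and make me blame the new stock.

I will pour LB agar today. Tomorrow I will adjust the cells to OD600 200 in PBS, work 100 µL into 0.5 g of yeast, and dispense 100 µL per plate. The patches then get half an hour on the agar at room temperature, an interval that suffices but may not be the shortest possible. Only then will I add 40 or more rinsed second instars, keeping them dark between counts for at least 150 minutes.

The clean-yeast baseline needs repeating on LB, together with density-matched heat-killed cells and harmless E. coli. My agarose plates can carry the live mixture for comparison. I will plot three independent runs, each in triplicate.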